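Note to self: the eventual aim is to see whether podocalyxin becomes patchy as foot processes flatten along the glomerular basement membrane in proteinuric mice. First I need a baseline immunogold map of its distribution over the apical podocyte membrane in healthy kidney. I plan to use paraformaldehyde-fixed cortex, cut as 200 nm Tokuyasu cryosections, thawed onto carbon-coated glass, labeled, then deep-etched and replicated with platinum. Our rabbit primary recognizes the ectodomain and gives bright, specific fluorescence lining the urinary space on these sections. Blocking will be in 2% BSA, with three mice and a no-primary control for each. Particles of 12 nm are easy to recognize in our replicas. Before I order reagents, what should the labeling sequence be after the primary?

The bright fluorescence along the urinary space tells you that the epitope survives fixation and that antibodies reach it in these sections. What remains is to attach a visible particle and keep it there through replication.

Consider particle size first. Very small gold would penetrate better, but it would be lost against the platinum grain without enhancement. Much larger gold would be conspicuous but label sparsely. At 12 nm, penetration into the section may be limited, yet a replica shows exposed surfaces, and this ectodomain faces an open space. I see little to gain from ultrasmall gold.

Podocalyxin's dense, negatively charged sugars could hinder a gold conjugate, but physiological salt screens charge over very short distances, and the antigen is abundant. Two antibodies can also place the particle some 20 to 30 nm from its epitope. That would matter for molecular spacing, but much less for patches across foot processes hundreds of nanometers wide.

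Concentration and time deserve more thought. Too little labeling leaves random gaps that resemble patches, whereas concentrated gold left overnight tends to add background after the accessible sites fill. About an hour at an ordinary dilution should fall between these. A bridging antibody would add signal, but also clusters that confuse your eventual question.

Finally, etching requires a salt-free surface, and water rinses could loosen antibodies. Glutaraldehyde applied after labeling secures them, when it can no longer interfere with recognition.

Order a 12 nm gold goat anti-rabbit IgG. After the primary, wash in PBS five times for three minutes, then incubate for one hour at room temperature with the conjugate at about 1:20 in PBS with 2% BSA. Repeat the PBS washes, fix in 2% glutaraldehyde for ten minutes, rinse in distilled water, and quick-freeze without letting the sections dry. Etch, replicate, release from the glass and rinse in water, omitting bleach, which could digest the protein holding the gold. I am fairly confident this standard sequence will work. Examine the first replica beside its no-primary control for clean apical labeling before processing the rest.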